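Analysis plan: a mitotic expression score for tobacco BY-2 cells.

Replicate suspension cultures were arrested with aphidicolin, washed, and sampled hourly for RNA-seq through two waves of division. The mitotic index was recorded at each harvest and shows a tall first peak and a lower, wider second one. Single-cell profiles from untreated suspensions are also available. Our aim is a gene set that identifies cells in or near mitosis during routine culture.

Rationale. We will not choose samples by the height of the mitotic index. The first cycle after release may carry effects of the arrest, and transcripts can peak before division is visible. In cold-shocked Dictyostelium, centering on the first division can select growth genes and reverse the signature, so the preferred contrast is 5–7 hours against 3 hours. That evidence is limited, and neither the hours nor the distortion can be assumed for tobacco.

Provisional contrast. The samples leading up to the second division will form the mitotic window. The growth interval following the first division will be the reference. Samples taken soon after release will be excluded from the contrast.

Peak assignment. Each adequately detected gene will be expressed as a percentage of its normalized expression summed over time. Genes whose maximum exceeds their median by more than 1.5 median absolute deviations will be binned by peak hour.

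Untreated markers. The single cells will be clustered independently, with markers defined by AUC above 0.8. We will seek one cluster enriched for cytokinesis and one for translation and oxidative phosphorylation.

Final windows. Both marker sets will be tested against every bin by hypergeometric test, using genes measured in both datasets as background. These overlaps will decide the windows, including whether the first wave is usable. Mitotic annotation alone will not qualify a bin, because a recovering culture may express only part of the normal program.

Gene selection. The signature will comprise genes that peak within the mitotic window and significantly exceed their reference level.

Checks and limits. The signature must rise before the second division, decline after it, and not be dominated by ribosomal genes. High scores may include late-G2 or stalled cells. This contrast is not a benchmarked classifier, and agreement with our clusters would be circular, so we will validate it with a live cell-cycle reporter.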